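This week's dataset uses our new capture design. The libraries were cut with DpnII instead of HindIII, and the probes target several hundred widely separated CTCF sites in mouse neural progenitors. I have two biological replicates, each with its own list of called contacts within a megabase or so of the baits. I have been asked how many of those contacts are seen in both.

Most people would start by joining the lists on bait and fragment ID. I'll compute that too, but it will undercount. These baits are dispersed, like promoters, and the reads are scattered thinly over many small fragments, so one loop can be called at different positions.

First I need to know the caller. In promoter data, exact agreement spans less than a tenth for ChiCMaxima to roughly half for GOTHiC, and that order does not rank loop quality.

With trans and bait-to-bait contacts removed, I'll take each call and record the gap to the closest call from that bait in the opposite replicate. The spread of gaps will determine my allowance. I'll start at 20 kb, which can also suit four-base cutters. Shorter fragments alone don't justify shrinking it. Then I'll retain supported calls and report both agreement rates with denominators.

Support for that distance is limited and labs' results vary, so I'll check it against overlaid, quantile-normalized, smoothed profiles. Despite the finer digest, these matches won't locate a single enhancer or CTCF site.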